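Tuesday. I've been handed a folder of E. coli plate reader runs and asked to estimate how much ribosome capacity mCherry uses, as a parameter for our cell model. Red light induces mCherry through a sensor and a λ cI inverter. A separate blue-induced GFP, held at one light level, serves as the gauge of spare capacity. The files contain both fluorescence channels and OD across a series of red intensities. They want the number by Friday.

I can't just fit GFP loss against mCherry. My zero-red baseline has the most cI, which may itself depress GFP. Adding red would relieve that, making mCherry look cheap or even beneficial.

I'll mark expected cI for every well, then divide background-corrected GFP per OD at full red by its value at zero. Anything above one suggests suppression, but a lower ratio could still conceal some. The effect is thinly documented, so I'll request an inverter-free version and see whether the red dependence disappears. That control won't match burden, so my estimate stays provisional.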